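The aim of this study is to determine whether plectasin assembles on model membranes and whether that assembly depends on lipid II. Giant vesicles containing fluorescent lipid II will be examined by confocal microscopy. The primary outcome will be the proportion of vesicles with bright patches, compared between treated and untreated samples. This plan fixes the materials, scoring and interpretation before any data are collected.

The conventional assay uses NBD on the lysine of lipid II's peptide stem, and for plectasin it returns a false negative. No clusters are seen with that probe, whereas they are seen with a tail label. Scoring more vesicles would not correct the error.

The lysine side chain's mobility and its dispensability for binding offer no protection. The first three stem residues have a rigid backbone in the complex, so interference with binding or assembly is a plausible explanation. Dimming of the dye within assemblies remains an untested alternative.

1. **Probe.** The primary analysis will use only lipid II custom-labelled with NBD at the far end of the isoprenyl tail. Negative images obtained with the lysine probe will not count against assembly.

2. **Samples.** DOPC giant vesicles will contain 0.4 mol% probe. Each preparation will supply an untreated sample and one exposed to 1 µM plectasin.

3. **Scoring.** Both samples will be imaged with the same settings. An assessor unaware of treatment will classify vesicles as patchy or uniform, and proportions will be compared within preparations.

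4. **Confirmation.** Because the probe may differ in behaviour from native lipid II, assembly of the peptide will be tested without dye. Separately nitrogen-15-labelled and carbon-13-labelled plectasin will be mixed in equimolar amounts and added to membranes with 0.5 mol% lipid II. A specialist facility will use signal-enhanced solid-state NMR to detect contacts between the differently labelled molecules.

5. **Dependence on lipid II.** The NMR measurement will be repeated with membranes that lack the precursor.

6. **Interpretation.** Treatment-dependent patches will be reported as clustering of the probe. If imaging and NMR disagree, the conclusion about the peptide will rest on the dye-free evidence. We will report lipid II-dependent assembly when contacts between plectasin molecules are detected and depend on the precursor's presence.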